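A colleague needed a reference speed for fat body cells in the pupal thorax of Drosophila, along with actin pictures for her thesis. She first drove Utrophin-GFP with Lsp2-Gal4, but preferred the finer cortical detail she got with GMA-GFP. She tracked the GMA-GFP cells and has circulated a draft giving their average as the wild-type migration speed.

The average should be labelled as the speed of GMA-GFP cells, and the reference remeasured with LifeAct-GFP, which leaves speed without significant change in this system. Utrophin-GFP betrays its slowing effect through dense, stable actin. GMA-GFP also shifts speed, apparently downwards, but gives no such warning. Its finer detail and its previous use in fat body are therefore no assurance.

She should drive nuclear mCherry with and without LifeAct-GFP and film about 20 pupae each for three hours, starting 16 hours after puparium formation. Both groups need thoracic views at 90-second intervals. From corrected nuclear tracks of 90 minutes or more, she should average path length over duration within each pupa. The bias is reporter speed divided by control speed, minus one, with a confidence interval across pupae.

That interval matters because LifeAct has not been proved inert and her insertion may behave differently. She should also confirm rear-peaking waves and a shifting, partial meshwork in 20-minute confocal movies taken every 30 seconds.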